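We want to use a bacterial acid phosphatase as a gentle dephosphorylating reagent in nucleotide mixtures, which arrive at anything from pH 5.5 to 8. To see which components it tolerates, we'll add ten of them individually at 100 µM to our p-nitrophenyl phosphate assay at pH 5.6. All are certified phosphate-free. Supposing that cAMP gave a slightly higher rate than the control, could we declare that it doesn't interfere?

Contaminating phosphate is what people usually fear, but your certified stocks take care of that.

My concern is that a clearance earned at one end of an operating range would be applied to all of it. How an enzyme responds to an additive can change across such a range, even in direction.

You would be clearing cAMP in acid and then relying on that in alkaline samples, where incomplete digestion might result. It can stimulate an enzyme of this family at pH 5.6 while inhibiting it at pH 8. Why is unknown, and yours may differ, but a raised rate suggests an interaction.

Assay all ten in Tris at pH 8 as well as in acetate before ruling any out as inhibitors. Allow extra time for the slower reaction, quench in NaOH, and compare blank-corrected linear rates with the control at their own pH. If cAMP stimulates, run a dose series at both values and at your usual sample pH, and declare it compatible only where it doesn't inhibit.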